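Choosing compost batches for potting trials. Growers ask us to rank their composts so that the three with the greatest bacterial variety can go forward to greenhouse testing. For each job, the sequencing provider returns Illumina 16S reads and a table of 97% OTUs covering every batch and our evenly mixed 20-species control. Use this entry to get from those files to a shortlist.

OTU tables arise from clustering amplified DNA, so they mix real organisms with chimeras and contaminants.

1. Filter initially at 0.005% of all reads. Never increase this just to make the control show 20, because its abundant members survive cutoffs that delete rare compost bacteria.

2. If the control remains several-fold too rich, investigate chimeras and contamination and switch pipeline. Uclust can leave hundreds of artefacts, while UPARSE, mothur and denoisers usually leave far fewer.

3. Compare the composts at equal depth across nearby cutoffs before shortlisting, because filtering can reorder them.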